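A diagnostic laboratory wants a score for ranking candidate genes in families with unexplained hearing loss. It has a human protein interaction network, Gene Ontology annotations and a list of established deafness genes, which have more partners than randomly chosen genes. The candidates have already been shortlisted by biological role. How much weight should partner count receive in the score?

Disease arises when particular processes fail, so its genes concentrate in those processes. Each process has its own typical connectivity, even under systematic screening. Hence the observed gap combines functional composition with any disease-specific difference, and the shortlist already uses function.

To separate them, draw an equally large non-disease set. Compute Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count disease and control genes carrying broad process term t. Because genes carry several terms, swap genes randomly, keeping only reductions, until the sum plateaus. Build 1,000 sets. Give partner count extra weight only if a gap remains against them.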